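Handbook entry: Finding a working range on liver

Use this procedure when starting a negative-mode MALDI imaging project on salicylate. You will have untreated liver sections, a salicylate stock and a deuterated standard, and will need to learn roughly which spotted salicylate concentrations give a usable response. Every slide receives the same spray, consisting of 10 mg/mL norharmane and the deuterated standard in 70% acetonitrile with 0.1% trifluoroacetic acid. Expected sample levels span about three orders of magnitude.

1. Check what varies. Closely spaced screening is needed when adjusting peracetic acid, which changes crystallization and helps only near 5 mM. This spray contains none and stays constant, so ordinary serial dilution is appropriate.
2. Spot a blank and fourfold salicylate dilutions on liver in triplicate. Wide steps work because response should rise with amount until it saturates.
3. Spray, acquire and plot the salicylate-to-standard ratio, which corrects for local response differences.
4. Keep the linear region clearly above the blank, because it supports reliable calibration.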